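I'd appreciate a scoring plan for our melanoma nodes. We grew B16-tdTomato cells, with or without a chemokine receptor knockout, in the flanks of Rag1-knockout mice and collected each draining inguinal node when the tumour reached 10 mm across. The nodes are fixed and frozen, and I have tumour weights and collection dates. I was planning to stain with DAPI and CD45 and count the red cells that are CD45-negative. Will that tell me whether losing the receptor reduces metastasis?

Yes, that will work for these animals. The rule misleads in mice with normal adaptive immunity, where tumour-derived tdTomato is held on follicular dendritic cells, apparently in complexes with antibody. Those cells lack CD45 and get mistaken for tumour. Your hosts are Rag1 knockouts, which have no mature B cells or antibodies and consequently lack B-cell follicles and mature follicular dendritic cell networks. You have no reason to add CD21/35 or IgD, so proceed with your panel.

1. Confirm from your records that tumour weights are comparable. Collecting at one diameter should have achieved this, but report the days each tumour took to get there as well.
2. Decide now how many confirmed cells will make a mouse positive, and ask a labmate to code the blocks.
3. Take cryosections from three or more separated depths. These nodes tend to be small, so sampling the whole block is practical and will catch more small deposits.
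4. Apply DAPI and anti-CD45, and capture native tdTomato at constant settings. A node from a tumour-free mouse of the same strain will establish autofluorescence.
5. Mark whole CD45-negative cells that have a nucleus and red throughout the cytoplasm. Search the subcapsular sinus first and then the deeper tissue. Your mice still have macrophages, so leave out red granules in CD45-positive cells, along with loose debris. Use a confocal stack wherever cells overlap.
6. Add up the tumour area and the node area across each animal's sections. Divide the first by the second and multiply by 100 to obtain percentage burden.
7. Break the code and compare both the fraction of positive mice and their burdens, giving confidence intervals and treating the mouse as the experimental unit.

You can read the cells that pass these criteria as melanoma cells in the node. A convincing reduction in the knockout group would support a role for the receptor in nodal spread in this host.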